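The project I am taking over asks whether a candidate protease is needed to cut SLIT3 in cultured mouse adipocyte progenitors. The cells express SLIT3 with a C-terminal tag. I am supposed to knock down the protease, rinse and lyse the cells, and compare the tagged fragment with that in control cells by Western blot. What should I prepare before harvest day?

Above all, I need to save the medium. Tagged SLIT3-C has turned up exclusively there in an adipocyte progenitor culture, although that may not hold for every culture. If ours behaves similarly, lysates would lack the fragment whether or not the knockdown blocked cutting. Some fly embryo extracts also rarely show Slit-C despite cleavage, with findings varying among labs, so I should establish what our control cells give.

I will collect medium over equal intervals, spin out loose cells and concentrate it with a 10 kDa cutoff. Then I will blot medium and lysate from matched cell numbers, using both the tag antibody and one against SLIT3's N terminus. The fly fragment appears near 40 or 80 kDa, so I will image the whole membrane without assuming a size for ours.

A specific N-terminal fragment will mean that cutting still occurs, though it will not tell me how much. If neither piece appears, I will test the antibodies on known cleaved material. I am ordering the second antibody and piloting both fractions before starting the knockdown.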